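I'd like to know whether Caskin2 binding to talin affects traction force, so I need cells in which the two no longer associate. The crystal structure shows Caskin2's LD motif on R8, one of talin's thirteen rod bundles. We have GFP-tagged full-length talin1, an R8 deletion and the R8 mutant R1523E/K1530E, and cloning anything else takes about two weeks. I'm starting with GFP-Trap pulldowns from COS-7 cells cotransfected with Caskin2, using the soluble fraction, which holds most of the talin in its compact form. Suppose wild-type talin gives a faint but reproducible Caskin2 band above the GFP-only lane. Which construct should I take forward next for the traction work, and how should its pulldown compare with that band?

The structure shows that the LD motif can bind R8, but it does not show that R8 is its only site in whole talin. LD motifs are short helices that dock on helical bundles, and talin has thirteen related ones. Mutating the crystallised surface only removes the association if the others contribute little.

The pulldown is poorly placed to settle that. Soluble talin is mostly folded up, with some rod surfaces hidden, whereas talin transmitting traction is open. A faint band could reflect a small open population or one accessible site. I am not especially worried about bead background, since the signal reproducibly exceeds GFP alone, and low affinity would not make it meaningless.

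What would the existing mutants tell me? Deleting R8 could loosen the compact form and expose other bundles, so its band might persist or even strengthen. The charge reversals are gentler, but they also leave every other bundle available. Even a blank lane would not establish that Caskin2 stays off extended talin in an adhesion.

There is also the traction readout itself. That R8 surface serves other partners, including the RhoGAP DLC1, and R8 lies within an actin-binding region. Either talin mutant could therefore change force without Caskin2 being involved. Altering the Caskin2 motif should instead remove binding to any bundle that recognises it, while leaving talin intact. Two weeks is a small price for that.

I would clone Caskin2 with the buried hydrophobic residues of its LD motif changed to charged ones, and take it forward with wild-type talin, comparing it with wild-type Caskin2 rescue in cells lacking the endogenous protein. At matched inputs and talin capture, I expect its band to fall below the faint wild-type band, to the GFP-only level. My one additional check would be to repeat that comparison with an open talin rod construct, cloned in parallel. I am confident this is the better construct, but only moderately sure binding will vanish completely, since Caskin2 could make contacts outside the motif.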